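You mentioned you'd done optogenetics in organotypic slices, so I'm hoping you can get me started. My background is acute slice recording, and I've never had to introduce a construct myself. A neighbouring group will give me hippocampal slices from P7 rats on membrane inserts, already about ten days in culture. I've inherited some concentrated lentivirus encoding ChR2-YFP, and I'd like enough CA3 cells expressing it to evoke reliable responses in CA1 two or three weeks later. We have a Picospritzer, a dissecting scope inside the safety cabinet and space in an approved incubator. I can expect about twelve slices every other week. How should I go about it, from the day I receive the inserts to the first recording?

I haven't done bench work myself, but the standard approach is to pressure-inject virus directly into the CA3 pyramidal layer. Drops on top penetrate the glial surface poorly and can label CA1. Use your first twelve slices to test the inherited stock, ideally at least 10^8 transducing units/ml. Check that the promoter suits neurons (synapsin or CaMKII) and that your approval covers injection and recording.

On arrival, put the inserts over 1 ml of warm, equilibrated medium in six-well plates. Keep the donor lab's recipe and temperature, usually 34 to 35 °C with 5% CO2, and feed every two or three days. Inject after a day or two of recovery.

Thaw an aliquot on ice and load a pipette with a 10 to 20 µm tip, adding a trace of Fast Green. Mount it on a micromanipulator and inject three or four sites along CA3, avoiding the dentate. Start around 10 psi and 20 to 50 ms, adjusting until repeated pulses deliver roughly 50 to 100 nl per site without tearing tissue. Keep each insert out for under ten minutes. Try five slices at this dose, five with twice as many sites and two uninjected.

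Check YFP weekly and record at two to three weeks. First patch a fluorescent CA3 cell and confirm that 2 to 5 ms pulses at 470 nm, around 1 to 10 mW/mm², evoke spikes. Then hold a CA1 cell at -70 mV and illuminate CA3 every 15 to 20 seconds, looking for EPSCs with consistent latency. These cultures burst much more readily than acute slices, so start with 4 mM calcium and 4 mM magnesium in the ACSF and use the least light that works.

If expression is sparse despite good dye delivery, suspect the stock and switch to AAV1 or AAV9 carrying synapsin-driven ChR2, which usually covers CA3 better with the same technique.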